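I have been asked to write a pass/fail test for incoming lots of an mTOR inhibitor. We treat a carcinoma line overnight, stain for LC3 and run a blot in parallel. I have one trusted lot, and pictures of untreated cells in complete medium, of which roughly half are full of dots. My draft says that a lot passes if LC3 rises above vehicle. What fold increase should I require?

First find out whether a good lot raises LC3 at all. So many dotted cells suggest high basal autophagy. Autophagy both makes and destroys LC3-II, so if the inhibitor speeds clearance more than formation, puncta and band fade within hours. Your draft would then reject active drug.

Run the trusted lot at your dose and time, with constant medium and subconfluent density. Include vehicle, drug, 40 µM chloroquine and drug plus chloroquine. Check viability, since the combination can kill overnight. Score at least 200 methanol-fixed cells per condition for the percentage with more than 20 puncta. Blot LC3-II against actin and, without chloroquine, phospho-S6 against total S6. Take limits from treated-to-vehicle ratios in at least three independent runs.

If the reference lowers LC3, pass lots that lower both measures into its range, provided chloroquine prevents the fall and phospho-S6 is lost. Quarantine and retest the others. A run is invalid if the reference fails or chloroquine alone causes no accumulation. Evidence for the fall is narrow, so let your reference decide the direction.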